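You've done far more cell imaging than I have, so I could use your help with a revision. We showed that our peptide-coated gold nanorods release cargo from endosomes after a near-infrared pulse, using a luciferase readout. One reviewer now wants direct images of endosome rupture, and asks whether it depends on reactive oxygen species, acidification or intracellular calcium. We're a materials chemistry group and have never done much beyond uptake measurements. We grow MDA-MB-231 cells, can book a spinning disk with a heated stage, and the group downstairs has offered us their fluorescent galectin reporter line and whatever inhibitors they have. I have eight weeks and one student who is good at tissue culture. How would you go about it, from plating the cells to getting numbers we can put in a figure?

Take the reporter line and film galectin puncta appearing after the pulse, then test the inhibitors at one fixed time point. Ask which galectin it carries, and if the line isn't MDA-MB-231, confirm uptake and release in it first.

Spend two weeks establishing the assay. Plate about 20,000 cells per well in eight-well glass-bottom slides, load rods the next day as in your paper, and wash. Use 1 mM LLOMe for 30 minutes as the positive control. At 37 °C with CO2, take short z-stacks at 60x before irradiation, then every minute for 30 minutes. Fluorescent cargo will show whether puncta form at loaded endosomes. If your laser won't fit the microscope, irradiate outside and return to saved positions. Include untreated, rods-only and laser-only wells.

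Use weeks three to six for inhibitors. Try 5 mM N-acetylcysteine, neutralised, for one hour for ROS, 100 nM bafilomycin A1 for one hour for acidification, and 10 µM BAPTA-AM for 30 minutes for calcium. Add them after rod loading so they don't alter uptake, and match the vehicle. Confirm that each works using CellROX with an oxidant, LysoTracker, and Fluo-4 with ATP, respectively, in unlabelled cells. Fix at the peak response in 4% paraformaldehyde and add Hoechst. Back up any hit with a second agent, such as Trolox for ROS or ammonium chloride for pH.

BAPTA-AM may increase puncta by impairing repair, but it can also block galectin-8 recruitment despite rupture. That may not apply to your system, so if the reporter is galectin-8, check by immunostaining the BAPTA-AM and vehicle wells for galectin-3, whose recruitment survives chelation. Count it independently as your damage readout for that comparison, and confirm any apparent protection by imaging cargo release.

Count puncta in CellProfiler with identical settings, covering at least 100 cells per condition in each of three independent experiments. Show a time-lapse strip, puncta per cell and the percentage of responding cells, with statistics on the experiment means. That leaves two weeks for repeats and writing.

If LLOMe works but the rods don't, check the irradiance at the sample and consider which galectin you have, since 8 and 9 generally detect endosomal damage better than 3. Small pores can escape galectin detection, so your fallback is imaging co-loaded calcein spreading into the cytosol.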